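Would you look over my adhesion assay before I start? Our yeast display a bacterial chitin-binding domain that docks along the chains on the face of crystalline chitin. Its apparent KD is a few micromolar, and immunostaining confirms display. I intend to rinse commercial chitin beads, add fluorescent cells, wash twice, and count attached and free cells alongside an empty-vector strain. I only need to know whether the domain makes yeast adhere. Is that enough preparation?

Use the rinsed beads just as you propose. Beads can need a preliminary chitinase treatment when a lectin recognizes only non-reducing chain ends, because too few may be reachable to hold a cell. Your domain binds along the chains, so the intact surface already offers many neighboring sites.

Give both strains identical washes, count about ten comparable fields each, and compare attached/(attached + free), without scoring cell clumps as bead attachment. A clear excess over the empty-vector strain supports adhesion through your domain.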